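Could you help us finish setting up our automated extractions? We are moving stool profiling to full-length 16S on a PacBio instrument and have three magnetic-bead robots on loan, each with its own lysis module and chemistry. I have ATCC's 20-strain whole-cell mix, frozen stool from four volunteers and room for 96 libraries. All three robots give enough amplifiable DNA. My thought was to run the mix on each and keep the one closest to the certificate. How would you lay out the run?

The most useful change is to order a second whole-cell mock from a different supplier, such as Zymo. Your ATCC mix can return Bacillus at around five times its nominal share with extractions that work well on other material. Robots and longer reads still depend on the DNA released from that preparation, so it cannot settle your purchase alone.

1. Run both mocks in triplicate on each robot. Add two blanks per robot and duplicate aliquots from each volunteer. Keep the stools separate, because pooling hides biological variation.

2. Amplify matching DNA standards alongside them. These expose PCR, sequencing and classification errors, although they cannot tell a poor robot from an odd cell preparation.

3. Calculate expected share as (cell fraction × 16S copies) / Σ(cell fraction × 16S copies). Obtain observed-to-expected ratios and Bray-Curtis dissimilarities by genus, since one strain can produce several sequence variants.

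4. If a genus is absent, check primer matches and reads assigned only to family before blaming a robot.

5. Lay the errors out by robot and mock, allowing roughly 1.5-fold for DNA and threefold for cells. A robot that fails both mocks while the others pass is suspect. If all three severely skew one mock alike and recover the other, document the skewed mock and remove it from the ranking. Do not alter the lysis programs to chase its certificate. If nothing passes, troubleshoot what the workflows share.

6. Choose using the interpretable mock results, blank contamination, cost and handling time. Verify that the robots differ much less within a volunteer than the volunteers differ from one another.

These rough figures rest on limited V4 evidence, so your lot and primers may behave differently. Follow up any excess with qPCR and another lot. The robots could also agree while sharing a bias, and you would need a separate validation for low-biomass specimens.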